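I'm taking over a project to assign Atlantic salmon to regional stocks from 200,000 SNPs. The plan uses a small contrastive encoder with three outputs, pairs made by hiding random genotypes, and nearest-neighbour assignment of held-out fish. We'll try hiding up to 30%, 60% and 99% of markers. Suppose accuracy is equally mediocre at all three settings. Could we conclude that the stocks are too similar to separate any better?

All three settings vary the dose of one treatment, and each leaves the gaps obvious and the surviving values correct. If that kind of corruption permits a shortcut, probably identifying individuals from exact remnants, performance can level off well below what the data allow.

Our encoder might learn to know each fish without learning much about its stock. We would then understate the population structure, and perhaps advise pooling stocks that are distinguishable. With dog breeds, heavier masking likewise brings no rescue, yet unflagged allele flipping reduces the error about fourfold. Salmon structure may be subtler, so this is only a suspicion here, but it's enough to block the conclusion.

I need runs in which flipping leads and masking merely assists. Per view, I'll draw a flip rate uniformly up to a maximum, sending 0 or 2 to 1 and 1 to either homozygote equally, then mask. I'll cross maxima of 0, 0.5 and 0.99 for both operations, keeping the unrealistic top rate, and repeat over several seeds. If masking was the limitation, flipping should lift held-out accuracy by well over a point.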